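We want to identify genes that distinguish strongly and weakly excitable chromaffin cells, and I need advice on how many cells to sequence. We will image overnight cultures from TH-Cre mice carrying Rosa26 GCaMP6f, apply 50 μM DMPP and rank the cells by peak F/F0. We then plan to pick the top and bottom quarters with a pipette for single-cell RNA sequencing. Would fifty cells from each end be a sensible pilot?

Fix the ranking before choosing a sample size. TH-Cre labeling is uneven in these cultures, and barely fluorescent cells produce DMPP ratios about one-seventh to one-eighth of those in bright cells, with much the same kinetics. They can make up a third of the cells, enough to fill your bottom quarter. You could end up sequencing groups selected by resting brightness, and whether those groups differ in calcium is unsettled.

Collect from Sox10-Cre (Jax 25807) cultures with the same reporter. Labeling is complete and responses are consistently large, so see how much spread remains before paying for libraries.

If the dim TH-Cre cells interest you, test a separate dish. Record DMPP responses in dim and bright cells, saturate with ionomycin and high calcium, and subtract the reporter-negative cell signal from all readings. A far lower maximum in dim cells, with DMPP reaching a similar share of it, would indicate weak expression.

Start with an imaging pilot in Sox10-Cre cells, and size the sequencing around the reproducible variation you find there.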